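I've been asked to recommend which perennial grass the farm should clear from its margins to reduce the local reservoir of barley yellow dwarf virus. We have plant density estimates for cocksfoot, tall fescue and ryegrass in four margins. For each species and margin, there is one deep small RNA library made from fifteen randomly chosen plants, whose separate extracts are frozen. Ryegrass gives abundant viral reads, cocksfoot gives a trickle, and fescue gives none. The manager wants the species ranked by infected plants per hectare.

The ranking is density multiplied by prevalence, so everything rests on prevalence, and these libraries don't supply it. Viral small RNA yield varies with the host's silencing activity as well as its virus load. Fescue could be infected almost throughout and still produce no contig. Dividing the ryegrass signal by fifteen tells me nothing about what one infected fescue would give, or even a ryegrass in another margin. I could end up clearing the wrong grass.

Here is my order of work.

1. I'll secure the individual extracts, because the counts will come from them.
2. I'll list candidate viruses from every assembly and from local records, including recently described yellow dwarf relatives.
3. I'll map all twelve libraries to each candidate, noting contigs, coverage and reads per million, which is mapped reads divided by total reads, times one million. This cannot rule out any pool.
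4. I'll check primers against our sequences and test all twelve pools for every candidate by RT-PCR. The fescue pools matter most, since they could overturn the ranking.
5. I'll include positive and negative controls, sequence the products to exclude host amplification, and re-extract unexpected positives.
6. I'll test all fifteen plants from each pool that amplifies. Prevalence is positives divided by plants tested, with a binomial interval for each species and margin.
7. I'll multiply each prevalence by its plant density and combine margins by area, carrying forward the uncertainty in both estimates. If that leaves the order unclear, I'll say so.

Old perennial infections may provoke little silencing, but that explanation is unproven, and I have no correction factor to borrow. If the manager needs an answer before the bench work, fescue is "not detected by small RNA sequencing; number infected undetermined," and there is no ranking yet. Even the finished ranking won't measure aphid transmission into the crop.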